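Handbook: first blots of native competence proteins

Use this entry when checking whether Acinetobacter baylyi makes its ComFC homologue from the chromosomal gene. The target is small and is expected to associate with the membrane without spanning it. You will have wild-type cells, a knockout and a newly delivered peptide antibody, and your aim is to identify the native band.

1. Sonicate both strains on ice with protease inhibitors, because unheated samples retain active proteases.
2. Split each lysate in reducing Laemmli buffer. **Hold one portion at room temperature for 10–15 minutes and one at 95 °C for 5 minutes.** Boiling can erase even a soluble membrane-associated protein's band.
3. Run equal loads together promptly. Evidence is limited, so each target needs this check before you doubt the antibody.
4. Choose the treatment giving the strongest band absent from the knockout, since size alone is unreliable without heating.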